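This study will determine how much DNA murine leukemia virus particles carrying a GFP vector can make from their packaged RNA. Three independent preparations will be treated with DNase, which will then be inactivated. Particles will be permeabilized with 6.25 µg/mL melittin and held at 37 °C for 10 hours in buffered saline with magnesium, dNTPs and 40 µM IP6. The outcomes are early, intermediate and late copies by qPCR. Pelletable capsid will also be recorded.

The primary analysis will use reactions supplemented with 6.7 mM neutralized ATP, because IP6 and dNTPs without millimolar ribonucleotide would greatly understate synthesis, especially of long DNA. CTP at 6.7 mM is an acceptable replacement. GTP, UTP and additional IP6 are not, as they stabilize cores without restoring full activity. Runs will therefore be accepted on DNA yield above a no-dNTP control, regardless of capsid recovery. Evidence for this requirement is limited to one buffer system, so we will also report each preparation's yield with ATP omitted.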